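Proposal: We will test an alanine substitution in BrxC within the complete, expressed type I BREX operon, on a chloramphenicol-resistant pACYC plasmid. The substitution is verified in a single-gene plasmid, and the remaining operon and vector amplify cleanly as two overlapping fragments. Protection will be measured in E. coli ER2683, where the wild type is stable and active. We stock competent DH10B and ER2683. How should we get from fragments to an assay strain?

Review: The plasmid's size would worry most readers, but cleanly amplifying pieces make this an ordinary three-fragment Gibson assembly.

More consequential is that the product starts working as soon as it enters a cell, many generations before anyone examines it. When an alteration hurts its carrier, the survivors tend to be those that have evaded it. In Candida, independent deletion clones can all lose one parent's variants across much of a chromosome, possibly because only such cells survive, while passing the PCR check.

Your colonies could similarly carry the right codon and owe their existence to damage elsewhere. You would then attribute the loss of roughly hundredfold protection to an innocent residue.

The choice of first host therefore matters. Assemblies of this operon recovered in DH10B carry inactivating mutations, whereas ER2683 gives correct clones. Selection against the active system is the probable, though untested, explanation. Gel-purify and assemble the three fragments, transform ER2683 directly, and select on 25 µg/mL chloramphenicol. Sequence the entire plasmid from several colonies, and keep verified stocks in ER2683. Then assay at least three biological replicates beside the wild type, empty vector and a brxC deletion.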